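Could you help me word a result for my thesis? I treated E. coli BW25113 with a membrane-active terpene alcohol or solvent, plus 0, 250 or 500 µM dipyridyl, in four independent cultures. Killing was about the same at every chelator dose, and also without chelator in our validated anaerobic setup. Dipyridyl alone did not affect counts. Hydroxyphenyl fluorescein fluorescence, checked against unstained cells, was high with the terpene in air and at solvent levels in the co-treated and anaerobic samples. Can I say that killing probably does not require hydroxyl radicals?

Yes, you can. A failure to rescue misleads when the radical signal persists or rises in cells receiving both agents. That can happen with a membrane-active compound even when dipyridyl is harmless alone. Your co-treated samples returned to solvent levels, so you have shown suppression, and the ordinary reading applies. Your anaerobic result supports it.

For each culture and chelator dose, calculate log10(CFU without terpene / CFU with terpene), where CFU means colony-forming units. Plot the four values with their mean, put the matching fluorescence underneath, and show the anaerobic data alongside.

You could then write: "Dipyridyl returned the probe signal to baseline without reducing killing, which was also undiminished without oxygen. Hydroxyl radicals are therefore probably not required for lethality under these conditions."

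Keep the word "required", because radicals could still do some damage in air, and mention that the probe is not perfectly specific. Dipyridyl's effects differ among compounds and laboratories, so check the signal again if you change terpene or strain. This conclusion needs no further experiment.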